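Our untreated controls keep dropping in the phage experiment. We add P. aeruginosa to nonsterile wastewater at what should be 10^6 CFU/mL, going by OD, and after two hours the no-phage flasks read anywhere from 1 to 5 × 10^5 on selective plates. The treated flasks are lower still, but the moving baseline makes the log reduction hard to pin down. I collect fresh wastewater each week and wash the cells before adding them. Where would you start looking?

I'd start with a measured time zero, because you don't yet know that those cells are dying. OD conversions can easily be off twofold, washing loses cells, and selective agar can miss stressed ones. Read the OD after washing, plate the inoculum on both LB and selective agar, and sample each flask immediately after mixing.

Low counts on both agars mean your OD conversion needs recalibrating. If only the selective count is low, check your wash and diluent. Half an hour in PBS can leave P. aeruginosa viable but less able to form colonies on LB-triclosan agar. If that is your combination, wash and dilute in LB, or plate on Vogel-Bonner minimal agar without triclosan, checking that it suppresses your wastewater flora. Otherwise, try a milder medium, or let cells recover on a membrane on nonselective agar for two to three hours before transferring it.

If time zero is right and counts then fall, compare raw wastewater, 0.2 µm filtered wastewater and buffer at 0, 30 and 120 minutes. Loss only in raw water suggests attachment to solids or protozoan grazing. Vortexing with 0.05% Tween 80 should recover some attached cells. Loss in the filtrate too suggests native phages or chemical inhibitors, and spotting it on a lawn can reveal plaques. Include unspiked wastewater for background.

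Meanwhile, calculate each log reduction against the matched no-phage flask from the same batch and time, treating weeks as replicates. That also rescues your existing runs, provided treated and control cells plate equally well. For treated samples, spin and wash promptly in the cold before diluting, handling controls identically, since phage killing on the plate can exaggerate the effect.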